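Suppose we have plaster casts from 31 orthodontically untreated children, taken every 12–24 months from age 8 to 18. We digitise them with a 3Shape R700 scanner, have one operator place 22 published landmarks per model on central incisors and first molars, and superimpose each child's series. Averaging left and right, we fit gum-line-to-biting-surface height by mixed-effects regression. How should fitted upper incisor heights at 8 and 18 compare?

The measurement is clinical crown height, so it depends on the positions of both the gum margin and the incisal edge. At 8, an upper central incisor has erupted only recently, and gingiva still covers part of its enamel. Further eruption and gradual apical movement of the margin expose more crown through adolescence. Incisal wear works the other way, but usually removes only a few tenths of a millimetre over this period.

Cast production could alter the apparent height. Impression material can displace soft gingiva, alginate can shrink before pouring, and plaster expands on setting and abrades with handling. However, even a 1% dimensional error is only about 0.1 mm on a crown, and gingival displacement should be small and broadly similar across ages. Chips and bubbles are generally visible. To erase the trend, these effects would need to differ systematically with age by well over a millimetre, which is implausible.

Digital processing is another possible concern, since superimposing on moving teeth can conceal their eruption. However, rigid alignment preserves the distance between two landmarks on one cast, so height is unaffected provided it is measured at the original scale. Scanner error is only tens of micrometres, and averaging sides merely smooths asymmetry.

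The fitted upper incisor height should therefore be greater at 18 than at 8, by roughly 1–2 mm, for example from about 8.5–9 mm to 10–10.5 mm. The rise should be fastest in the early years and slow through the later teens.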